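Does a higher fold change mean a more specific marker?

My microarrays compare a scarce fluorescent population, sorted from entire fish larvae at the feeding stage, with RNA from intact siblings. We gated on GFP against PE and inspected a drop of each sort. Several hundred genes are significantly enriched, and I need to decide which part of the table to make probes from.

Best answer: Very abundant transcripts exclusive to one tissue rise clear of array background, so even a small admixture of that tissue can produce your largest fold changes. Co-sorted pancreas can put its enzymes above both stress genes and true markers, despite your gate and visual inspection.

Label each leading gene with its source tissue, and distrust runs from a single unrelated organ. See where accepted markers restricted to your cells fall, which may be hundreds of rows down. Make probes from the remaining genes throughout that interval, and judge specificity by staining whole larvae.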